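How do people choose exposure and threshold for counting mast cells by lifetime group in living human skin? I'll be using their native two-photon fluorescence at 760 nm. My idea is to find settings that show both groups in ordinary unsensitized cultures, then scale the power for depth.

Choose them in skin, because the brightness ranking flips there. Presumed mast cells with short lifetimes become about 2.6 times brighter than the long-lifetime group, which you might undercount. That's established for type II–III forearms, so pilot your own setup.

At matched depth and power, do the faintest cells comfortably exceed threshold and background? If so, keep those settings. If not, experiment with a lower threshold or safety-checked longer exposure. Recovery isn't assured, so inspect new objects' size, shape, granularity and lifetime before counting, and report any dependence on settings.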